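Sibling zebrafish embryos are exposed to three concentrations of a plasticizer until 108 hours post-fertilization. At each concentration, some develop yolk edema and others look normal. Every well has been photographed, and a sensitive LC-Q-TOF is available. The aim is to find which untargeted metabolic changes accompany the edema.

Suppose a fraction p of similarly sized larvae shifts a metabolite by d. A pool shifts by only p × d, which cannot distinguish a few strong responders from many weak ones. Accepting that loss makes sense only if extra tissue reveals more features. Yet signal need not scale with tissue, possibly because of saturation or ion suppression, and one larva can equal ten after filtering. Therefore, extract each scored larva separately in 500 µL of 80% isopropanol, keeping pools for quality control. Because findings differ across laboratories, first verify coverage with one, two and ten.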